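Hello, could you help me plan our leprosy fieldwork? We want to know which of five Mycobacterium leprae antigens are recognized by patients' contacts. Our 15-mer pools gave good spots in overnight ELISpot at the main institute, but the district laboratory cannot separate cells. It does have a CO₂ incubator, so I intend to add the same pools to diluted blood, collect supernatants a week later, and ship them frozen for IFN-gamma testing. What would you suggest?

The IFN-gamma in a week-old blood culture depends on continued stimulation of multiplying T cells. Short peptides probably do not survive blood proteases long enough to provide it, so your successful pools could look blank in the field.

My plan is to send recombinant proteins. Ask for less than 20 EU of endotoxin per mg, which keeps exposure under 0.1 EU/mL at the working dose. Combine 100 µL of protein at 10 µg/mL with 100 µL of blood diluted 1:5 in RPMI with glutamine, piloting this small volume first. Harvest after seven days at 37°C in 5% CO₂. Run medium, mitogen, a known protein antigen, and an identically produced irrelevant protein, and subtract each person's background.

This advice rests on early evidence, and experience elsewhere is mixed. Before traveling, compare both forms of a known antigen at one night and one week in sensitized and unexposed people. Look for a peptide response that disappears in the longer culture.

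If proteins cannot arrive in time, use your pools in overnight whole blood, which mainly detects circulating effectors.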